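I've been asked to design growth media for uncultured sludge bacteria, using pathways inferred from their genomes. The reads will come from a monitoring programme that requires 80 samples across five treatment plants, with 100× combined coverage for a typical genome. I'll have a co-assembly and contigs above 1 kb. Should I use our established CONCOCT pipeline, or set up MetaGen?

What strikes me is how wide and thin the data table will be: plenty of columns, very little in each cell. In such a table, a zero often means only that nothing happened to be caught. Replace it with an arbitrary small number, take its logarithm, and an accident of sampling starts to resemble a real difference.

I'll have 1.25× per sample, and less for scarce organisms. CONCOCT treats its coverages in this way, so it could strand short contigs outside their genomes. I might then read a missing biosynthetic gene as a vitamin requirement, or offer a carbon source on the strength of another organism's pathway.

Coverage-based binning can suffer when reads are spread this widely, and I can't trade sample number for depth. That points to MetaGen, whose multinomial model uses the counts themselves and can profit from many samples. I'll supply raw reads per contig per sample, initialise from the 10–30% of contigs with the most reads using cosine distance, and choose the cluster number with the lowest BIC.

The support comes from its developers' simulations, and other groups' results are uneven. I'll first run both tools on a simulated sludge community at our depth, and adopt MetaGen if its precision and recall bear this out.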